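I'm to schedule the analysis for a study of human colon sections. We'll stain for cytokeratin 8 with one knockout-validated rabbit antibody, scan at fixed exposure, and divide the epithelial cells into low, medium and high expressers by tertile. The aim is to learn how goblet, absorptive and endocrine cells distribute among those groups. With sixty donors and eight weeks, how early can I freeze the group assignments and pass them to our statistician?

Everything downstream inherits the order of the cells, and that order comes from one reagent acting in very different cellular interiors. Validation tells me that the signal belongs to the right protein. It doesn't tell me that each cell type shows the same fraction of what it holds. Percentiles survive a distortion that preserves order, but one tied to cell type can shuffle it.

If goblet cells were underdetected, they would crowd the bottom tertile in all sixty donors, and we'd report a convincingly reproducible low-expressing population. I have no evidence of that here. My grounds are thin: a pair of parvalbumin antibodies can pick out identical retinal cells yet disagree, inexplicably, over whether the large ones are faint or bright.

Still, ranks across types aren't expression ranks until an independent antibody supports them, so the freeze must follow that check. I'll reserve the first two weeks for co-staining several donors with an antibody from another host, preferably to another epitope, allowing time for titration, single-antibody controls and swapped fluorophores. I'll draw masks from a membrane marker, assign tertiles separately for each antibody, and cross-tabulate them by cell type. Overall correlation won't do, since the rare endocrine cells could disagree without denting it. If both give the same pattern with only minor disagreement, I can release assignments as scanning finishes. Otherwise they go out labelled as staining intensity only.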